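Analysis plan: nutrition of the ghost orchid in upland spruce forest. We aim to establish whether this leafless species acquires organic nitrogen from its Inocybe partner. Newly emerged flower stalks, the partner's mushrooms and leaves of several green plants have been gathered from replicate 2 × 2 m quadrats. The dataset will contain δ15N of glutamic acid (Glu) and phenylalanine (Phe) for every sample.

Such values form as the fungus enriches Glu and the orchid then enriches Phe, by perhaps 10–20‰, leaving Glu little changed. Their difference consequently resembles an autotroph's, so trophic position will not decide our question.

For each amino acid, we will calculate orchid minus the quadrat's green-plant mean, and orchid minus mushroom. Uptake will be supported if both amino acids clearly exceed the green plants' variation and Phe shows the larger rise over the mushroom. Because that expected rise is sparsely documented, our own mushrooms will serve to check it.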